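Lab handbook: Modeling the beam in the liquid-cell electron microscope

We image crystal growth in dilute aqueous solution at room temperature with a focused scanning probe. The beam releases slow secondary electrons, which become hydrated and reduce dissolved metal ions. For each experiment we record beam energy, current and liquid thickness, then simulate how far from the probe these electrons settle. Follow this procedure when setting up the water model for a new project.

1. Replace any amorphous-ice elastic data below 100 eV with mean free paths λ derived from liquid microjets and ab initio calculations. This matters most, because ice values randomize direction too slowly even when correctly applied isotropically. They exaggerate the spread, chiefly below 20 eV, and rescaling cannot correct every energy.
2. Compute σ = 1/(nλ), where n = 33.4 nm⁻³, so that collision rates match the liquid.
3. Sample polar angles from the accompanying (dσ/dΩ)sin θ, with uniform azimuth, because these collisions favor forward directions. Without angular data, scatter isotropically using the liquid momentum-transfer cross section.
4. Confirm that σ(1 − ⟨cos θ⟩) equals that cross section, roughly 3–10 times below σ. This catches mismatched tables.
5. Benchmark bulk water against photoinjection below 2.5 eV, radiolysis at 8–14 eV (about 7–8 nm root-mean-square), and approximate continuous-slowing-down ranges above a few hundred eV. A faulty model can pass one test.
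6. Repeat the benchmarks for each new code, since support comes from one tuned framework and findings elsewhere vary.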